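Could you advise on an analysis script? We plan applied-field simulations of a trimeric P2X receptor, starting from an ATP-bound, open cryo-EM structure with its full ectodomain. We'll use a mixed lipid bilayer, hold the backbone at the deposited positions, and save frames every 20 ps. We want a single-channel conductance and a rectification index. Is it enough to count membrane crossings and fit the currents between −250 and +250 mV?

Before choosing a fit, consider that your setup fixes the approaches to the pore as firmly as the pore itself. A conduit can carry only what reaches it, so an inlet trapped in a narrow shape may set the rate that gets attributed to the conduit.

P2X receptors admit cations through lateral fenestrations just above the membrane. In pentameric cation channels, freezing comparable openings at their cryo-EM dimensions can reduce inward current severalfold even though the pore is open. For P2X this is only a suspicion, but it could make your index too outward, or conceal real inward rectification.

Have the script fit the two polarities separately and compare both with experiment, since one can agree while the other is wrong. It should also measure fenestration radii and label each ion's entry route.

Then give it trajectories that can test the suspicion, because deposited coordinates alone cannot. Run about four 1 µs replicates with no field or backbone restraints, keeping ATP weakly tethered. After domain RMSDs and radii level off, choose at least two representative frames with open, hydrated pores, before seeing any currents. Collapsed frames are unusable. Restrain each backbone to its own frame at 5 kcal/mol/Å² for the voltage runs, with the deposited model as a control. If the entrances were limiting, wider fenestrations should bring more inward current, and you should calculate your index from the relaxed frames.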